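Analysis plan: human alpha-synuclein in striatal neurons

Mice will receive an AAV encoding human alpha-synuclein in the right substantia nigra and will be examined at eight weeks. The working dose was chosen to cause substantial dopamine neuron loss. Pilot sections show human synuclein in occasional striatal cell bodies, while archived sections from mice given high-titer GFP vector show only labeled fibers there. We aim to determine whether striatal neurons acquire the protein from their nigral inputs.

AAV particles may travel to axon terminals and escape when those terminals break down. Transduction of striatal neurons is thus a leading explanation for the pilot staining and could account for all of it. The archived GFP sections come from intact pathways and will carry no weight in favor of protein transfer, whatever their titer.

1. We will establish toxic and subtoxic doses. Nigral survival will equal 100 × right-side neuron count / left-side neuron count. Terminals will be assessed by dopamine transporter staining, since other inputs and sprouting can conceal losses in general synaptic markers.

2. We will run four arms: subtoxic synuclein, toxic synuclein, GFP alone, and GFP plus toxic synuclein. All will share capsid, promoter and survival time. Both GFP arms will receive the same total number of particles.

3. The primary comparison will be GFP-positive striatal neurons per section, averaged by mouse, between the two GFP arms. Labeling that emerges only with degeneration will be classed as nonspecific, with vector release suspected. Synuclein without GFP will support protein transfer, provided degeneration is confirmed and GFP detection is sensitive.

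4. We will test for local synthesis by in situ hybridization for transgene RNA and by assaying vector genomes in isolated striatal neurons. Homogenates are unsuitable because they include nigral axons. Finding these nucleic acids will point to transduction, whereas protein with neither will support transfer.

5. Every downstream count will be presented beside nigral survival. This also covers any treatment added later, because protecting axons could lower counts merely by reducing vector release.

The case for vector release remains indirect, and downstream GFP could reflect uptake of leaked protein, which step 4 addresses. Until the controls are complete, we will report only that striatal neurons contained human synuclein after nigrostriatal degeneration, with protein and vector transfer unresolved. A nonspecific result would not disprove propagation in human disease.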